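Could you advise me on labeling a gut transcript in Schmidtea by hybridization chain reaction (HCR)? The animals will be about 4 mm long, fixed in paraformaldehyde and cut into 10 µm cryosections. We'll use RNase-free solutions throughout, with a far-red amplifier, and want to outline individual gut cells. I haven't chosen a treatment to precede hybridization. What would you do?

RNA degradation is the usual fear, but your fixation and RNase-free handling address it. An internal target does raise the question of access, since reagents act poorly on whatever lies behind dense material. Lysozyme applied to intact bacteria, for instance, can leave wall undigested, probably because it can't reach it all.

In whole planarians, surrounding tissue probably limits HCR similarly, leaving deep cells faint. There, DEEP-Clear S1 after bleaching (30 minutes, 37°C) improves depth and brightness, while proteinase K mainly improves depth.

That problem requires overlying tissue, and your sections expose the gut in a slice about one cell thick. Follow the ordinary HCR protocol for sections, with no added tissue-loosening step. Prehybridize, hybridize, wash and amplify, then mount in Fluoromount-G.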